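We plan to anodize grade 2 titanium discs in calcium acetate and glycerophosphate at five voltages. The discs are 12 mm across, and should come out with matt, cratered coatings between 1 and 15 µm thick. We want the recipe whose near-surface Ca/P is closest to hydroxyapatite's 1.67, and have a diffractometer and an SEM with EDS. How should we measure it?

Start with the shape of your specimens, which will be uneven and will probably change composition with depth. An analysis that assumes a flat, uniform solid can report differences in structure as differences in chemistry, because it blends whatever it reaches, and its signals escape along unequal paths.

In your thinnest coatings, a beam from above will reach any titania-rich inner layer. In thicker ones, crater rims may absorb extra phosphorus X-rays, or calcium-rich deposits may contribute, though neither explanation is tested. A calcium-poor recipe could land near 1.67 while real apatite overshoots.

Face-on EDS of such coatings can read up to about 0.5 higher than a cross-section, enough to change your winner. Sections agree better with diffraction, on limited evidence. Collect thin-film diffraction patterns and face-on spectra first, rejecting nothing on that ratio alone. Then cut perpendicular to the coating, mount in conductive resin and polish. At 12 kV, run at least three separate line scans per recipe from the metal outward. Average the outermost 2 µm, narrowing the window to avoid the inner layer, and using 0.5 µm for your thinnest coatings. Rank on those ratios, and check the order against diffraction.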